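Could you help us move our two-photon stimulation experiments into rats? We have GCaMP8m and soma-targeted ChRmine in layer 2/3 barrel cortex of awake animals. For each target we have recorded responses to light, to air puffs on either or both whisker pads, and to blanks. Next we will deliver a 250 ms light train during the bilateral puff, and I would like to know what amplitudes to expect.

Make separate forecasts according to how well the puff drives each cell. In mouse barrel cortex, well-driven contralateral-preferring neurons reach roughly the sum of their separate responses despite the inhibition that touch recruits. Untuned and ipsilateral-preferring neurons fall about 0.1 ΔF/F short. One correction for everyone would therefore misjudge at least one group.

Treat that pattern as a hypothesis in rats. The evidence is narrow, and your indicator, opsin and timing all call for recalibration.

First, classify targets from your existing trials. Use the area under the ROC curve (AUC) between sides for preference. Score responsiveness as 2 × AUC − 1, this time comparing puffs with blanks.

Next, interleave blanks with light-only, puff-only and paired trials, calling the three mean responses P, S and C. Calculate the shortfall, D = P + S − C, for each class and session.

Finally, plot D against responsiveness. If it approaches zero in the best-driven cells, forecast P + S for them and subtract your measured D only for the rest.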